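A total overstates its supposed source when something else feeds it too. I have met this twice in my reading.

T cells engineered to recognise a viral surface protein release more cytokine as their targets become more heavily infected. Yet free virus particles can also trigger them, and grow more plentiful with dose, so the signal can exaggerate recognition of cells.

Rehydration scored as drink minus urine counts water in the bowel as water restored to the body. A concentrated milk drink can leave more there, and so earns credit for fluid that will leave in stool.

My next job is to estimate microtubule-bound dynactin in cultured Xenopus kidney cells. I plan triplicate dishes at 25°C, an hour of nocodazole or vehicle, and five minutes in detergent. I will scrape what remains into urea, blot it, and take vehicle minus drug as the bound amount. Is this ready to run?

My subtraction assumes a constant background, but unwanted contributions can track the treatment, as free particles and bowel water do. My scrapings include nuclei. Any dynactin they gain would pass for dynactin still on microtubules, shrinking the difference or making it negative.

In human cells nocodazole lowers residual tubulin while raising dynactin, dynein, BICD2 and LIS1, probably through movement to the nuclear envelope. I can only suspect this in frog cells, so a pilot comes first. I will confirm tubulin loss, then image dynactin with and without drug, before and after extraction. If the nuclear rim brightens, I will abandon the subtraction and report net redistribution.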